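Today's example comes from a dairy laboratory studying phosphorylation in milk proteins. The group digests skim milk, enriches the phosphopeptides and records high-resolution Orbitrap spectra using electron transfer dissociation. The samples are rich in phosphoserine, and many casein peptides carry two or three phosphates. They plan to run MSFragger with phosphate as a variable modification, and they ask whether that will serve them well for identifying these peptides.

Before you answer, ask whether the phosphate is still on the fragments. In HCD at a normalized collision energy of about 35 or more, it mostly is not. For those spectra you get the most matches by removing variable phosphate and searching only labile mass offsets, which count the phosphate in the precursor mass without requiring it on the fragments.

Now look at how this group broke up its peptides. They used electron transfer, which cleaves the backbone and largely leaves phosphates where they were. Their c and z ions carry the extra mass, exactly as a variable modification predicts. Treating the phosphate as lost would throw good evidence away, particularly for those casein peptides with several sites.

So tell them to go ahead. They should select c and z ions, allow a variable 79.96633 on serine, threonine and tyrosine up to three times per peptide, and filter the validated matches to 1% FDR. They can then localize the sites in the normal way, from the fragments that retain phosphate.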